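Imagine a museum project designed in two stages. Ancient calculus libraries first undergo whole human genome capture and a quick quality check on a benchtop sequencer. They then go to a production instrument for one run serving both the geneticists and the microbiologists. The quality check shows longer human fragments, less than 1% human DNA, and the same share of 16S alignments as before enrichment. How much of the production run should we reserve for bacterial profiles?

Reserve about twice what shotgun yields suggest, provided duplication leaves enough new molecules to read. None of those reassuring checks tells you whether a 16S alignment will earn an OTU assignment, and capture can cut that chance roughly in half. So multiply your expected 16S count by the shotgun assignment rate, and then by one half. Evidence across protocols is thin, so measure that last factor on a few libraries sequenced with and without capture on the same instrument. Happily, the reads that do get assigned should give you much the same phylum proportions.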